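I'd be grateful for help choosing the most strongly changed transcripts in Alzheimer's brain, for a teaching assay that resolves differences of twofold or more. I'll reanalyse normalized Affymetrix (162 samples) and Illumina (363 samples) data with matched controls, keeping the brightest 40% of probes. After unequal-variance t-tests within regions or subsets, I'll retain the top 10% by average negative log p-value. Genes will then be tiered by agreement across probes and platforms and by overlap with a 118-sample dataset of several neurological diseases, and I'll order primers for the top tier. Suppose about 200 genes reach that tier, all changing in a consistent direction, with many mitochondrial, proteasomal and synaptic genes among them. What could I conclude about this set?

I need changes of at least one log2 unit, so I first ask whether any step selects for that. A t-test rewards the difference divided by its standard error. With a rough standard deviation of 0.3 log2 units and 80 samples per group, a 1.2-fold change gives t near 5.5. Even with 15 per group, a steady 1.3-fold change gives about 3.5, beating a twofold change with a standard deviation of one, at about 2.7. Keeping bright probes and demanding agreement further favours abundant, steady transcripts, while potentially discarding strongly induced genes that start dim.

That would be harmless if most winners exceeded twofold anyway, but mitochondrial, proteasomal and synaptic transcripts in bulk Alzheimer's tissue typically shift by roughly 1.2- to 1.6-fold. I can also get such a pattern from cell composition: a 30% fall in the neuronal share of RNA lowers a neuron-specific transcript about 1.4-fold without any regulation. Arrays compress ratios somewhat, so a few may cross twofold in the assay, but I wouldn't count on that for most. Overlap with other neurological diseases also favours shared degeneration over Alzheimer's specificity.

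I would conclude that these 200 genes are reproducibly associated with diseased tissue, but are not necessarily the most strongly changed, and most will probably fall below the assay's resolution. Before ordering primers, I would relax the brightness filter, use significance only as a screen, and rank by fold change in the brain region the class will use. I would look for about threefold changes with confidence intervals clearing twofold, then pilot a handful on the teaching samples.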